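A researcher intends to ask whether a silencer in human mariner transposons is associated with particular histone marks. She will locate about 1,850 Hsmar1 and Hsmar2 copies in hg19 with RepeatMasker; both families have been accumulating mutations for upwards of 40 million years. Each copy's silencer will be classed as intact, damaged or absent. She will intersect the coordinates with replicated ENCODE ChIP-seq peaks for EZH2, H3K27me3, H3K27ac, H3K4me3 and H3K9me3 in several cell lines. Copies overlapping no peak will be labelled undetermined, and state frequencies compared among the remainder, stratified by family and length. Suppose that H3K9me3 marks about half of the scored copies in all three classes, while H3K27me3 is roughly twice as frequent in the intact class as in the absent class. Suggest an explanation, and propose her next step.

These are repeats, so a copy could lack peaks simply because reads cannot be placed on it uniquely. That is serious for young, nearly identical elements. After 40 million years, however, copies should differ from one another at very roughly a tenth or more of their positions, giving even a 36-base read several distinguishing bases. Most will be mappable. Peakless copies are also set aside instead of being called unmarked, and the comparison is stratified by family and length. Mapping is thus an unlikely source of a twofold difference in H3K27me3 that leaves H3K9me3 unchanged.

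The likely explanation is two layers of repression. H3K9me3 reflects general transposon silencing, independent of this element, while the intact silencer favours recruitment of Polycomb complex PRC2, which deposits H3K27me3.

She should next see whether EZH2 follows the same pattern, with damaged copies intermediate. To move from association to cause, she should delete the silencer from several marked copies and measure local H3K27me3 and transcription, expecting the mark to fall and expression to rise.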